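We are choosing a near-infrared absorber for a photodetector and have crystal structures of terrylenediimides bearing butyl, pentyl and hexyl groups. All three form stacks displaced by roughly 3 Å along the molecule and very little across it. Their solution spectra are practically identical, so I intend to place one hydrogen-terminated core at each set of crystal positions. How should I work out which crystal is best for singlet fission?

A fission coupling arises where the orbitals of adjacent molecules overlap, so it responds to whatever atoms occupy that region. A solution spectrum mostly reports on one core. Chains can therefore leave the spectrum untouched and still alter the coupling by lying over the next molecule. In perylenediimides, the change can approach twofold and go either way. That picture rests on limited calculations, so test it directly for your longer core.

1. Examine each dimer with complete chains, and mark atoms close to the partner's π system. Your displacement makes this worth doing, although only the actual contacts can settle it.
2. Retain every contacting chain through the marked atoms, keeping at least ethyl in its crystal orientation. Leave slips and spacing unchanged. Hydrogen and methyl can both miss the contact and agree on a wrong answer.
3. Calculate the monomer's ground, excited singlet, triplet, cation and anion states. Start with CASSCF(8,8), checking that it suits terrylenediimide.
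4. Mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair. Omitting them can cost an order of magnitude. From the Hamiltonian elements H and overlap S of the resulting initial and final states, obtain V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). Do this for both bright and dark excitons.
5. For every crystal with contacts, calculate V with the shortened and complete chains at the same affordable level. Extend the cap until they agree, then reuse that model. This check determines whether your comparison can be trusted.
6. Prefer a crystal only if its lead clearly exceeds the leftover truncation error. For relative rates, use V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation.

Your hydrogen-terminated core remains a reasonable starting model for those energies.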